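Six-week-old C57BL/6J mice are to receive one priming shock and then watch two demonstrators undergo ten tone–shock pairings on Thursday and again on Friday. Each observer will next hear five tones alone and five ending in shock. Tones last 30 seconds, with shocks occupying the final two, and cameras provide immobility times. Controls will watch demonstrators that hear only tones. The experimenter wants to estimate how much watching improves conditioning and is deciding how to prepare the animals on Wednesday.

Start with what a score contains. Freezing is F = 100 × immobile seconds / scored seconds, using 28 seconds on shock trials. Through trial 6, the mouse has not yet experienced a pairing itself when scored. Direct acquisition therefore appears in trials 7–10.

For housing condition h, write mean control freezing on those trials as C(h), and observer freezing as C(h) + B(h). Subtraction gives B(h), the boost under that particular housing. Matching the controls thus removes C but leaves any effect of housing on B.

One might expect a day alone to enlarge B by increasing social interest. In this strain, however, isolation from 24 hours before observation lowers the observers' total. Either B shrinks, C shrinks, or both do, and subtraction cannot recover a boost that never developed.

It follows that Wednesday's preparation should move familiar groups intact into clean cages. Reunite them on Thursday night, and allow only about 15 minutes alone before Friday's conditioning.

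The evidence is sparse and does not establish which term falls. To check, run both housing conditions with their own controls and estimate B(grouped) − B(isolated).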